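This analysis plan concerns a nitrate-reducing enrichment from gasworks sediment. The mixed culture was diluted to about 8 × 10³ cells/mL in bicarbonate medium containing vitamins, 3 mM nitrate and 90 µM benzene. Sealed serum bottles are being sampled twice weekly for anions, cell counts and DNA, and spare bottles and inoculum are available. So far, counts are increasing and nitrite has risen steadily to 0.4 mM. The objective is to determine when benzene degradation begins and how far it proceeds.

**Interim interpretation.** Current data will be reported as nitrate reduction with probably little or no benzene consumption. Conversion at 10–15 nitrite per benzene would imply roughly 30–45% removal. However, nondegraders in a dilute inoculum can generate this much nitrite from other donors while benzene stays untouched.

**Primary measurement.** Onset and extent will be determined by gas chromatography of benzene. Many replicates will be followed, because identical bottles may start weeks apart. Uninoculated controls will measure physical loss, benzene-free controls will measure background nitrate reduction, and vitamin-free controls will test the supplement's contribution.

**Onset.** Nitrate, nitrite and benzene will be measured in the same bottles. We will plot nitrite against nitrate consumed, and benzene against nitrite. Degradation is expected when nitrite accumulation slows and drops below one mole per mole of nitrate lost. That transition will count as onset only if measured benzene also declines.

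**Grouping.** Bottles will be classified as not yet degrading, degrading or depleted, regardless of incubation time.

**Degrader abundance.** Each taxon's 16S fraction will be corrected for gene copy number and multiplied by the total cell count. Candidates, including any Peptococcaceae, will be compared with benzene loss. Total growth will not be accepted as evidence of degradation.

**Attribution.** Comparable nitrite with and without benzene will be attributed to other donors. Assuming denitrification, we will calculate:

Electrons accepted = 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed).

The excess over benzene-free controls will be compared with 30 electrons per benzene lost, less an allowance for biomass. Background-corrected nitrite alone will not be converted, since that can underestimate consumption roughly three- to fivefold.

**Limitations.** The expected sequence has limited support across cultures and media, and the role of vitamins as donors is inferred. No fixed nitrite concentration will therefore define onset, and the controls will determine the background for this medium.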